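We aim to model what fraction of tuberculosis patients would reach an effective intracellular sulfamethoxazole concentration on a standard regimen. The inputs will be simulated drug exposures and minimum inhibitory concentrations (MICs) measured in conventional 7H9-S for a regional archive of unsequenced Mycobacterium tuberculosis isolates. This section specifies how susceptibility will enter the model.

Ordinarily, exposure is divided by one broth MIC, but this can underestimate intracellular activity against MetH-defective isolates, which vitamin B12 strongly sensitizes. We will therefore test each isolate and a MetH-intact reference without B12, with 0.3 mM B12, and with B12 plus 1 mM methionine, excluding conditions without drug-free growth.

Decreases of fourfold or greater will trigger metH sequencing and macrophage confirmation. Because the B12 dose matching intracellular exposure is unknown, those isolates will be modeled separately under both MICs. We will call the regimen broadly adequate only if it also covers MetH-intact isolates.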